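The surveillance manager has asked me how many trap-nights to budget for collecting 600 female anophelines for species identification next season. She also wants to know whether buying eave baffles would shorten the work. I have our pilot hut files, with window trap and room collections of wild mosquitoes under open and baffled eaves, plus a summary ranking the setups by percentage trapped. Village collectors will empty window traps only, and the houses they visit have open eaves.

My budget depends on specimens per trap-night, and the ranking cannot supply that. A setup can lead by 20 percentage points and deliver no more specimens, simply because fewer mosquitoes are found in its room, perhaps because fewer enter. Cutting nights on that basis could leave us short.

I will go back to the female anopheline counts and list trap, room and combined catches per hut-night. Then I will estimate each baffled-to-open ratio with its interval, adjusting for hut, sleeper and date.

For either setup, the required trap-nights equal 600 divided by the mean nightly trap catch. Open eaves are my baseline because they match the village. Dividing that baseline effort by the trap ratio gives the effort with baffles, and I will repeat the calculation at both confidence limits.

Baffles earn a budget line only if extra trap catch saves enough nights to pay for them. An emptier room saves us none.

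Experience with baffles is sparse and varies between research groups, so a real gain remains possible. I will check both setups in some village houses before any bulk order.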